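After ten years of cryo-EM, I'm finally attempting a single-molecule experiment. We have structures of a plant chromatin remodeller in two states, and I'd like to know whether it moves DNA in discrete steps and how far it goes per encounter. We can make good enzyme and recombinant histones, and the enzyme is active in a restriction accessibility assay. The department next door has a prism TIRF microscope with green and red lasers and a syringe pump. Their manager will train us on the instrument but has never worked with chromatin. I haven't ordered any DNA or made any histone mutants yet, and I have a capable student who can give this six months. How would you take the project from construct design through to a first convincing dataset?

I would use surface-tethered nucleosomes with Cy3 on H2A and Cy5 on the DNA, the design that resolved stepping by ISWI remodellers. Make 601 DNA by PCR, with Cy5 at the end of a 3 to 6 bp linker and biotin at the end of an opposite linker of about 78 bp. Movement towards the centre then lowers FRET. If your enzyme pushes nucleosomes towards ends, start more centrally, so check its direction on a native gel before ordering labelled primers. Keep Cy5 on the exit side, because an internal dye drawn into the core may obstruct sliding and cause slips that look like natural reversals. This may not hold for every enzyme or dye, so if you add an entry label later, compare its sliding on a gel with unlabelled and exit-labelled versions.

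Spend the first two months on substrates. Xenopus H2A T120C is a well-established labelling site, or use the equivalent position if plant histones matter. Label about half the H2A, reconstitute by salt dialysis and purify. Confirm an ATP-dependent FRET change in bulk before going further. Meanwhile, have the student learn the microscope with labelled DNA duplexes.

In month three, tether roughly 50 pM nucleosomes on PEG and biotin-PEG quartz through streptavidin. Image at 5 to 10 frames per second with glucose oxidase, catalase, glucose, 2 mM Trolox and 0.1 mg/ml BSA. The two H2A positions give different FRET levels, so select single-donor molecules in the higher population. Dilute nucleosomes just before use, since they fall apart when dilute. Calibrate FRET against distance with four or five linker lengths.

Use months four and five for remodelling. Inject enzyme and ATP while recording, then lower ATP to about 2 to 20 µM to lengthen pauses. For travel per encounter, prebind enzyme, wash out the excess and inject ATP alone. If it dissociates too quickly, use enzyme dilute enough to separate encounters. This pair reports only the first 15 to 20 bp or so, and longer travel needs repositioned dyes or a gel assay with competitor DNA.

Keep month six for repeats. A convincing dataset has 100 to 200 remodelling traces per condition across three days, enzyme-only and AMP-PNP controls, and pauses whose positions stay fixed as ATP changes their duration. Binding alone can sometimes shift FRET, so attribute only changes beyond those controls to hydrolysis. End each movie with red excitation, because acceptor bleaching can mimic sliding.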